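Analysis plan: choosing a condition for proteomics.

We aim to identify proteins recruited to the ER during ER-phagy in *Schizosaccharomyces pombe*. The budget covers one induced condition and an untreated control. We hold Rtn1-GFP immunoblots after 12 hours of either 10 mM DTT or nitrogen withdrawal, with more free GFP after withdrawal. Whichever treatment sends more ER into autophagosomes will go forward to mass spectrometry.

Selection will rest on cargo capture and delivery. The blots cannot decide it, since DTT may suppress the vacuolar digestion that liberates GFP and make the better inducer look worse.

**Primary endpoint.** Fusion-defective *fsc1Δ* cultures will receive each treatment, or none, for 12 hours. After fixation in 1% glutaraldehyde and 4% potassium permanganate, we will examine thin sections of over 50 cells per condition under one selection rule. We will score autophagosomes containing a membrane ring per cell, as totals would include bulk autophagy.

**Specificity.** ER origin is inferred from appearance. An additional *yep1* deletion will support it only if ring-containing autophagosomes disappear while ordinary ones remain.

**Delivery.** In fusion-competent cells with Cpy1-mCherry, we will measure the background-corrected vacuolar share of cellular GFP, less the untreated share. This ratio is unvalidated and depends on pH.

**Decision.** The treatment leading on both measures goes forward, whatever its cleavage. Disagreement will prompt a repeat. Evidence that DTT can win is limited, so changing dose or duration will require a fresh comparison.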